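Anyone buying astrocyte-selection beads would expect the captured cells to be astrocytes. From juvenile mouse forebrain, though, ACSA-2 beads also bring down plenty of myelin-lineage cells, probably because some express the target antigen. Sequencing the catch then gives astrocytes credit for another lineage's genes.

Cytometry users face something similar with CD115, commonly read as a macrophage marker in mouse abdominal washes. Apparent dendritic cells have it too, and are miscounted unless a further stain, RELMα, divides the ambiguous group. In each case, the reagent selects a molecule, and the user assumes an identity.

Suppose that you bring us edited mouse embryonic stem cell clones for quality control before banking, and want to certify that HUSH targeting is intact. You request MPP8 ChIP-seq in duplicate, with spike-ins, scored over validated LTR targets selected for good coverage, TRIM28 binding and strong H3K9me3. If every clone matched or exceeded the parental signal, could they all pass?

This test treats capture of one molecule as proof of what it belongs to. When that molecule has another home, a healthy total can hide a shortage of the thing you want. Our antibody acts like the beads, collecting MPP8 from TRIM28 complexes along with MPP8 from HUSH. After WDR82 loss, that total rises at such sites while HUSH falls. We don't know whether your edits do anything similar, but a defective clone could pass.

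Because MPP8 can bind these targets without HUSH, we advise profiling TASOR, the defining subunit, in the parent and every clone. Use an endogenous tag where possible, as TASOR antibodies are problematic. Include targets without TRIM28, and ask us to report the two classes separately. Certify a clone only if its TASOR signal is preserved.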